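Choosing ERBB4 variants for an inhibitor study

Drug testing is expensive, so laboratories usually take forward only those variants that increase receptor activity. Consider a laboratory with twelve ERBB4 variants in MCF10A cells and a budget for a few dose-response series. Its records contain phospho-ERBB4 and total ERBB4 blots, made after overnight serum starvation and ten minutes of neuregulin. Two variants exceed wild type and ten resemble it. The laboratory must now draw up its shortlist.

The two positives, if reproducible, belong on the shortlist. The other ten cannot yet be excluded, because even strongly transforming variants can match wild type after brief stimulation. Record them as undetermined, and measure their phosphorylation under the prolonged deprivation used to test growth.

Begin with early-passage lines and confirm ERBB4 expression, since wild-type expression can fade over months in EGF medium despite antibiotic selection. Plate the variants, wild type, empty vector and a known activating variant such as S303F in complete medium, leaving room for eight days of growth.

On the following day, day 0, wash the cells and change to medium lacking EGF but retaining 10% serum and the other supplements. Maintain every line both with and without 50 ng/mL neuregulin-1β, on a common feeding schedule. In parallel, run a growth assay in the same media, seeded at 2,000 cells per well in 96-well plates.

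Lyse on day 8 and blot for phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by the wild-type ratio for that condition. Report total receptor as well, because deprivation can alter it. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence. For growth, divide day 8 viability by day 0 viability and normalise to wild type, which itself supports growth in neuregulin.

Shortlist variants whose phosphorylation reproducibly exceeds wild type, preferably with increased growth. Negatives are informative only when S303F separates from wild type. Even then, retest them in a second model, such as IL3-deprived Ba/F3 cells, before dropping them, since variants often score in just one model.

The evidence for this procedure is limited, and it establishes no optimal duration or fold-change cutoff. Deprivation may favour cells that rely on ERBB4, but that explanation is unproven. A time course of S303F against wild type will check the timing locally, and is needed for any other cell type.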